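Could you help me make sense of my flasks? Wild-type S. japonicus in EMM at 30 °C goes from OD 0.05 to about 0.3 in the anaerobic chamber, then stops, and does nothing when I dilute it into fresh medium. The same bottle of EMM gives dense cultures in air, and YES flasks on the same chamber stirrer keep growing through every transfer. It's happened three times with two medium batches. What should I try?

Your controls point to EMM failing without oxygen, with the first two or three doublings running on aerobic reserves. Japonicus can grow well anaerobically in EMM at 37 °C, but results vary between labs for unknown reasons, so check any fix in your chamber.

The simplest fix is to use YES. For a defined medium, use yeast nitrogen base (YNB) without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/L adenine and 75 mg/L each of uracil, histidine and leucine. Keep the supplements even for wild type. Neither medium needs ergosterol or Tween 80, because japonicus substitutes hopanoids for sterols and manages without unsaturated lipids.

If you need EMM, run these side by side from one washed inoculum, with plain EMM and YES as controls:

- EMM at 37 °C is worth trying, though temperature may not be the cause.
- Casamino acids at 2 g/L test for an amino acid need or a redox problem, since building everything from ammonium generates surplus NADH.
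- A vitamin mix containing thiamine and pyridoxine, plus adenine and uracil at 100 mg/L each, covers other things EMM lacks.
- Everything together catches a double requirement.

Let the media degas in the chamber overnight, start at OD 0.05, and judge by the second or third transfer, since the first runs partly on reserves. If your chamber gas has no CO2, also try a mix containing 5%, because biosynthesis in minimal medium depends more on it.

If nothing works, EMM with 0.5 to 1 g/L yeast extract is a reasonable fallback, increased as needed.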